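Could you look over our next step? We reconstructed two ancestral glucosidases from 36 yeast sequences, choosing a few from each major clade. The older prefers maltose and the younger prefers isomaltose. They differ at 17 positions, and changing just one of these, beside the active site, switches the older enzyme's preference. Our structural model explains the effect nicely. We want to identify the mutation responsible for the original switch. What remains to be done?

A quick paper could credit a mutation that never occurred on that branch. With few yeasts per clade, later convergent gains can collapse into one early substitution that still works at the bench.

First, gather all usable homologs, prioritizing each clade's basal members and close outgroups. Next, redo the tree, ancestors and list of differences. Check your site's posterior probabilities, and suspect repeated origins if basal members lack the residue while separate nested groups have it. Finally, test the resulting candidates in the new older ancestor. Claim only sufficiency until both placement and effect hold.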